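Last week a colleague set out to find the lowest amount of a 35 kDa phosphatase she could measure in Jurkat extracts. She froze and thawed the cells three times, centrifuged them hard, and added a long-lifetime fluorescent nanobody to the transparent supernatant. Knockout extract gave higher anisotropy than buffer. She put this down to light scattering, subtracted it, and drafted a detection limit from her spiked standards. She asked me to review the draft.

Digest the extract with a nuclease before quoting that limit. Transparency shows that debris is gone, but dissolved DNA and RNA remain and are the first suspect. They can thicken the solution or bind a cationic dye, making free nanobody tumble as though some were bound. Her subtraction removes the offset while leaving the assay window compressed.

She should lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors, then try a Benzonase-type enzyme for 90 minutes at 37 °C. After 20 minutes at 20,000 × g and 4 °C, she should read an irrelevant nanobody bearing the same dye in this extract, in a mock-incubated extract and in buffer. Any drop should be called nuclease-sensitive background, since its mechanism is unsettled.

Once more enzyme makes no difference and a blot confirms intact, soluble phosphatase, she can repeat the standards in digested knockout extract. The limit is then 3.3 times the blank standard deviation divided by the slope. Scattering deserves investigation, using probe-free extract, if an offset persists.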